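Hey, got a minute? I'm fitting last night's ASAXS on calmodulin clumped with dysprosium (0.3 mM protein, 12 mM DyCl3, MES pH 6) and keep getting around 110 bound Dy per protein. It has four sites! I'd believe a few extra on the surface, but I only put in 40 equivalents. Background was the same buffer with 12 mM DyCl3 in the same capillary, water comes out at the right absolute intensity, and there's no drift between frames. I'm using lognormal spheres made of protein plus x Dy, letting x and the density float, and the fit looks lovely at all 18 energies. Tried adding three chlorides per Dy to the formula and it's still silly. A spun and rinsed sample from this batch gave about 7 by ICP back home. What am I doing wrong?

My best bet is that your model counts unbound Dy as bound. Clumps formed in excess DyCl3 may accumulate salt beyond what a matched background removes, and a formula of protein plus x Dy credits it all to the protein, even with chloride added. Also, x, density and scale can trade off while the fit stays lovely. Your ICP value is plausible, since seven Dy roughly neutralize calmodulin.

I'd work through these in order:

1. Check the size of the effect without the model. Calmodulin has roughly 2,200 electrons more than the water it displaces. For a 10-electron drop in f′, low-q intensity should fall about 5% with seven Dy, versus about 25% with 110. A change near 5% points to fit trade-offs rather than extra salt.

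2. Look at the fitted density, then fix x at 7, 15 and 40 and refit. Similar fits mean x was never determined. A density below water's or far above protein's 1.35 g/mL also suggests an unphysical solution.

3. Rebuild the sphere as three intermixed parts: protein with x bound Dy, a protein-free DyCl3 phase with its own density and volume fraction, and water filling the rest. Fix the protein's specific volume near 0.73 mL/g, fit one x across all energies, and report only that as bound. The salt phase is an assumption, and scattering can't uniquely divide Dy between phases, so repeat the scan of x with several plausible bounds on densities and fractions.

4. If the intensity swing really is large, also check the energy-dependent corrections. Calibrate against your measured Dy L3 edge (near 7.79 keV), use transmissions measured at each energy, and allow a flat fluorescence background. Then refit using only points at least 10 to 20 eV below the edge.

A result somewhat above seven would be reasonable, because rinsing removes loosely held Dy that ASAXS counts. If x still won't settle, report your rinsed ICP value. For an upper limit that includes accumulated salt, spin a sample without rinsing, measure Dy and protein in both pellet and supernatant, and correct for trapped liquid using the pellet's wet and dry weights. Use that ratio to constrain total Dy in the fit.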